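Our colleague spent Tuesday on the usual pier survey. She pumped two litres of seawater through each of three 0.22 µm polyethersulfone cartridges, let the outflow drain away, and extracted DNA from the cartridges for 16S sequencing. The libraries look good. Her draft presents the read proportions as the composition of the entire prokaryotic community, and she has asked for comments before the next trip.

The draft describes only the retained cells. Assume that roughly a tenth went down the drain, about 9-15% for polyethersulfone, though this varies with membrane material. Those cells are smaller than average and enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so these groups are probably underrepresented. Relative abundances will suffer more than the taxon list. Since that range has limited support, she should next time divide an outflow cell count by a whole-water count, collect the outflow on a 0.1 µm filter, and sequence that fraction too.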